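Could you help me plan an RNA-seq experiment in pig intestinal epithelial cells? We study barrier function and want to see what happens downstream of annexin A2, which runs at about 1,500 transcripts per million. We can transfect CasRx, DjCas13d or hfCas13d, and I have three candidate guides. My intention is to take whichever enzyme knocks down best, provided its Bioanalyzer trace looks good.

A Cas13d enzyme that has bound its target also cuts unrelated RNAs, and the more target a cell holds, the more enzyme becomes active. Annexin A2 is comfortably in the risky top 5%, so let that settle your choice. DjCas13d can dysregulate hundreds of genes behind a perfect trace, and CasRx can cut 28S rRNA while still earning a high integrity score.

1. Screen your guides with hfCas13d. Expect broadly comparable depletion with much less disturbance, and design more guides if none suffices.
2. Include a fluorescent reporter that no guide recognizes. After 24 to 48 hours, calculate targeting signal divided by non-targeting signal, separately for any enzyme you test. Values consistently under one suggest collateral cleavage, as do extra bands below 28S. A normal value does not prove specificity.
3. Sequence hfCas13d with targeting and non-targeting guides, and look for loss of reporter or Cas13d reads.
4. Reproduce the main barrier genes by a method without Cas13.

Evidence for this preference comes from few cell lines and labs disagree, so do run step 2 in your pig cells.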